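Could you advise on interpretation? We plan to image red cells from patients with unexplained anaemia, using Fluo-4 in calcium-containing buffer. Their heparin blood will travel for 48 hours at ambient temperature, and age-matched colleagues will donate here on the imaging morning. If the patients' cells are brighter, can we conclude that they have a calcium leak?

Only one group's cells have to wait, and living samples deteriorate while waiting. Cattle neutrophils, for instance, start dying within hours of collection, so a healthy animal's stored white cells can look defective.

Your journey could similarly produce the leak. Red cells in warm heparin, or EDTA, can gain calcium, probably through exhausted fuel and damaged membranes. Brightness alone would not establish disease.

Use citrate-phosphate-dextrose-adenine (CPDA) at 4°C, with identically handled healthy blood in every box. Protecting the cells seems more important than retaining plasma calcium or pump activity: chelation changes fresh signals very little, and either cold or CPDA can keep them steady for three days. Experience elsewhere is mixed, so first compare fresh and 48-hour readings in patients and controls. If they drift appreciably, bring the patients to you.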